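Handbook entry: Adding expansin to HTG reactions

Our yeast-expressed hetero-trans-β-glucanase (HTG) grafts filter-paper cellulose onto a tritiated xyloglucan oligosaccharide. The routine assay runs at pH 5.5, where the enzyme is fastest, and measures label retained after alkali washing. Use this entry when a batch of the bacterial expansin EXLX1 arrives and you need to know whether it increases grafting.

1. Run pH 4.5, 5.5, 6.0 and 6.8, each with and without expansin, in triplicate. Stimulation can vanish at HTG's optimum while being strong at 4.5 and moderate at 6–6.8, so the routine assay could reject a good batch.
2. Measure pH in scaled-up mock mixtures, because protein storage buffers shift it.
3. Wet 20 mg of paper with 20 µL containing 0.4 µg expansin or matched buffer. Add 10 µL containing HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin. Matching buffers isolates the protein's contribution.
4. Incubate at 22°C for a period giving linear incorporation at every pH, since plateaus hide rate differences.
5. Stop with formic acid. To remove adsorbed label, wash in 6 M NaOH (12 hours at 20°C, then one hour at 100°C), using face protection and alkali-resistant vessels. Rinse overnight, dry and count.
6. Subtract inactivated-enzyme blanks. Record rate ratios and differences at each pH, because low baselines inflate ratios.
7. Rescan every new preparation, as evidence for this pattern is limited.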